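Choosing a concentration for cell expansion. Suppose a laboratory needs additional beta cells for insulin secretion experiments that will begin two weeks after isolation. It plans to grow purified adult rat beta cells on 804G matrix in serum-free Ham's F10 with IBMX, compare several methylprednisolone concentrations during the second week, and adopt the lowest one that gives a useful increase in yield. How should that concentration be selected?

The starting day must be corrected before concentrations can be compared. These cells survive a week without treatment, but their proliferative response to methylprednisolone is gone by day 6. A second-week comparison would therefore reject concentrations that work. Add 0.1–1 µM steroid or vehicle by day 1, renew it every 72 hours, and count live cells on days 1 and 14. Uninterrupted exposure sustains DNA synthesis throughout and gives about 1.5-fold expansion. Select the concentration from these counts, and use the same early start when growing cells for the secretion experiments.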